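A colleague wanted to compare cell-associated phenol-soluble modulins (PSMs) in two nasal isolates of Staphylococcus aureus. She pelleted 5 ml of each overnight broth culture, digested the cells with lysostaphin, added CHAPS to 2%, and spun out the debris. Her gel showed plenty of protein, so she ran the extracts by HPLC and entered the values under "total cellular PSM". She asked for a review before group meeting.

Repeat the extraction on intact cells, and remove the word "total". Digesting cells before adding CHAPS yields less PSM than simply washing them with it. The rich gel shows that protein was released, but says nothing about peptide recovery. PSMs are amphipathic and may stick to liberated proteins or lipids that are then spun away, although this mechanism has not been tested.

Vortex each fresh pellet for 10 minutes in 300 µl of 6 M guanidine hydrochloride, then centrifuge at about 20,000g for 5 minutes. A 2% CHAPS wash also works, but guanidine offers good recovery with little column damage. Prepare the supernatant for HPLC, calibrate against N-formylated standards, and report extractable surface PSM. At equal cell equivalents, the wash should show fewer gel bands than the lysate.

The loss is not established across strains, so measure it with a split pellet from each isolate, setting the detector range on the wash. Do not subtract the wash from the lysate to obtain an intracellular value.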